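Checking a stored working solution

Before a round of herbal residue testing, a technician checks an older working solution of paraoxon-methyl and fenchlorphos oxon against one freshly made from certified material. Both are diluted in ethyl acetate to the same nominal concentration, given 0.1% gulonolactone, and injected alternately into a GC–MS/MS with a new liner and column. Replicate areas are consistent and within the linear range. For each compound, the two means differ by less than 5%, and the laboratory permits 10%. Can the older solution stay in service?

A direct comparison of peak areas answers this question. For each compound, calculate the percentage difference as 100 × (mean old area − mean fresh area)/mean fresh area. If a concentration is wanted, multiply the fresh solution's concentration by the ratio of old to fresh areas. Both differences fall within tolerance, so the technician records the check and keeps the solution.

These two oxons need more care when a plant extract is compared with a solvent standard. In that setting they can register near half their actual amount, perhaps because extracted material and gulonolactone together depress the response. Adding the protectant to both vials does not guarantee agreement when only one contains matrix.

In the present comparison, neither vial contains plant material, and the fresh liner and column carry no deposits from earlier samples. Solvent and protectant are identical, so their influence cancels in the ratio. No correction factor or spiking experiment is called for. Accuracy in the herbal samples to be tested later is a separate matter, established by recovery checks in those products.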